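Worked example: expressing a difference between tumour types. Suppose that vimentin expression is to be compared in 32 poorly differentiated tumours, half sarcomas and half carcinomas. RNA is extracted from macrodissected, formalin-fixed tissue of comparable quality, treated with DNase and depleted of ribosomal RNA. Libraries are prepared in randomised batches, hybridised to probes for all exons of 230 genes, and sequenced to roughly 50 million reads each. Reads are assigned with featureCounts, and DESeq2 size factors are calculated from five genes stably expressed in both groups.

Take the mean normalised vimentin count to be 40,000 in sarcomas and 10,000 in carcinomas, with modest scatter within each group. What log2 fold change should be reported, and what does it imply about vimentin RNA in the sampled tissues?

I first ask whether capture could compress the difference, since vimentin is an abundant transcript. Its probes would have to approach saturation, but they are normally in large excess, and 40,000 counts in roughly 50 million reads gives me no reason to suspect otherwise. Constant capture efficiency cancels when I compare the same gene between groups. Size factors based on five stable genes also avoid the distortion that a selected panel could introduce into global normalisation.

I then consider which cells supplied the RNA. Macrodissected carcinomas still contain vimentin-rich fibroblasts, vessels and leukocytes, and poorly differentiated carcinoma cells may express it too. Stroma could supply much of the carcinoma signal, which matters for claims about malignant cells but is properly part of a tissue-level measurement.

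The ratio is 40,000 divided by 10,000, or four, so I would report a log2 fold change of +2 for sarcomas relative to carcinomas. With sixteen tumours per group and modest scatter, DESeq2 should return a value close to that. The sampled sarcoma tissue contains about four times as much vimentin RNA relative to the reference genes, although this does not establish a fourfold difference per tumour cell or in protein.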